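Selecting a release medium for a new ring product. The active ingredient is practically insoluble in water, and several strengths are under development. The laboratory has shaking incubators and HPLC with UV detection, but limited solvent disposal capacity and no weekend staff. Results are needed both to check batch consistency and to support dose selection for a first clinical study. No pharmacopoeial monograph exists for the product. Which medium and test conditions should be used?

Use an aqueous surfactant medium for batch consistency, with a separate test in simulated vaginal fluid to inform dose selection. A good starting point is 25 mM acetate buffer, pH 4.2, with 1% sodium lauryl sulfate.

1. Measure drug solubility and 72 hour stability at 37 °C in 0.25 to 2% surfactant. Choose the lowest level that dissolves at least three times the largest amount released between changes. Try polysorbate 80 if the drug precipitates or degrades.
2. Suspend six rings per strength individually in 100 to 200 mL in sealed glass bottles, at 37 °C and 60 rpm.
3. Start on Monday, then sample and replace the medium each weekday throughout the intended wear period, tripling the volume on Fridays.
4. Check filter recovery, assay used rings for mass balance, and confirm that the method detects a deliberately altered batch.
5. Run every strength in simulated vaginal fluid too, adding about 0.2% polysorbate 80 only if needed for quantification.

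Sink conditions can exaggerate the benefit of higher loadings, because the small volume of vaginal fluid may saturate, after which extra drug adds little to daily release. If strengths converge in simulated fluid, suspect this ceiling, although a bottle can saturate when the body does not. Obtain animal exposure and residual drug data for at least two strengths before choosing clinical doses, and plan to assay worn rings from every clinical arm.

Reserve 1:1 isopropanol/water for batch testing if surfactants fail, since it generates considerable solvent waste and can swell rings.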